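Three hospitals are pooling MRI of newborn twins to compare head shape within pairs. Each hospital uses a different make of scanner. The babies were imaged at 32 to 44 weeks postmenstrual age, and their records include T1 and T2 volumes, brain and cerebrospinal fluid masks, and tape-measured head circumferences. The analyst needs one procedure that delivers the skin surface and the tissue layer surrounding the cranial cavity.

**1. Why does each baby have two images, and should both define the skin surface?**

Hospitals acquire both because they reveal different features of the developing brain. FSL Betsurf accepts the pair, which makes using both feel natural. For the neonatal scalp, however, the extra image can bring close to twice the mean error and two to three times the 95th-percentile error. The penalty extends from preterm to term ages. Weak scalp contrast on T2 is a possible, unconfirmed reason. The analyst should begin with T1 only.

**2. How should the surface and layer be produced?**

First reject scans in which the scalp is cut off or deformed by motion or swelling. Next, score each possible T1 threshold as w0 × w1 × (m0 − m1)², where w denotes the fraction of voxels in each resulting group and m its mean intensity. Apply the best-scoring threshold, fill the head in all three planes, and retain a boundary one voxel thick. Removing the brain and cerebrospinal fluid from the filled head leaves skull and scalp as one layer. Produce a second surface with T1-only Betsurf for comparison.

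**3. How should the analyst decide which surface to trust?**

Trace about three infants at each of four ages, covering all hospitals, and have other raters repeat a couple to show how closely humans agree. Measure nearest-boundary distances in both directions, then plot each infant's mean, 95th percentile and maximum against age. Among methods with similar means, take the one with the smallest tails, since an isolated bulge could pass for a difference between twins. Thresholding is the likely choice. Finally, compare model and tape circumferences throughout the cohort, checking both correlation and systematic offset.

These checks matter because the supporting evidence is slight, and outlines drawn on T1 may favour T1 methods. Add T2 only if it shows a local benefit. It may still be useful for the separate task of distinguishing skull from scalp.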